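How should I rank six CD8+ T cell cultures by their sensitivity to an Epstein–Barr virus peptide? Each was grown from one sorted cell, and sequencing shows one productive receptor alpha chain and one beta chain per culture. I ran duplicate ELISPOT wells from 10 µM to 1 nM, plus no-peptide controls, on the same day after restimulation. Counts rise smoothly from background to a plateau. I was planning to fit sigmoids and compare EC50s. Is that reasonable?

Yes, EC50 is the right summary for these cultures.

It can mislead when a culture is a mixture of clones. The midpoint then describes the majority, and a small, highly sensitive population may show up only as a tail at low doses. That situation calls for diluting to around 10 pM and comparing the last concentrations above background, with a check on response size. Your cultures, however, each came from one cell and carry one receptor. They are clones, so there is no minority with a better receptor for the midpoint to overlook. Your doses also cover both baseline and plateau, so you can use the plates you have.

1. Look over the well images, and make sure that the plateau does not come from spots merging until the reader cannot count them.
2. Subtract each clone's mean no-peptide count from its other counts.
3. Fit response = top × C^h / (C^h + EC50^h), where C is peptide concentration and h is the slope. Give each clone its own top, since the fraction of cells that secrete can vary between cultures.
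4. Plot the points and fitted curves against log concentration, and check that the residuals show no systematic pattern.
5. Rank the clones by EC50, with the lowest value indicating the highest functional avidity. Report the maximal response separately.
6. Repeat on independent days with fresh dilutions, keeping the presenting cells and time since restimulation consistent. Average the log EC50s and give confidence intervals based on those runs, because duplicate wells say nothing about variation between days.

If two clones keep swapping places between runs, report that the assay cannot separate them. There is no need to rank by the last positive dilution here. That would make your answer depend more on background and response size, while the fitted midpoint already measures what you want.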